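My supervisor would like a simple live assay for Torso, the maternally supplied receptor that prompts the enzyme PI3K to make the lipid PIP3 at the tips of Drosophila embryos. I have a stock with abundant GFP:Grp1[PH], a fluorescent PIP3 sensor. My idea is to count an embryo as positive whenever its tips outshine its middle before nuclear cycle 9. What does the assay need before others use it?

Above all, it needs a negative that looks negative. Young fly embryos with abundant GFP:Grp1[PH] show enrichment at both tips even when maternal Torso is missing, so my rule would count them as positive.

I'll begin with side views of a handful of embryos from true wild-type and torso mutant mothers, matching age and microscope settings. Loss of tip signal in the mutants would clear my stock for use.

If the signal survives, I'll give the mutants a membrane marker and lower their PI3K. Sensor that declines against the marker points toward genuine PIP3. A marker that piles up at the tips just as much tells me to normalize to it. With neither outcome, weaker sensor expression is the first thing to try.

There is also a later option. In the posterior buds that become germ cells, torso mutants have a lower membrane-to-cytoplasm sensor ratio at cycle 10 metaphase. That requires mounting embryos posterior down and timing them with a histone marker.

Reading over my shoulder, my benchmate asks, "Would turning the sensor down definitely get rid of the glow?"

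No. It might help if excess sensor is binding other lipids, but that explanation is a guess. Any weaker line must face the same mutant comparison, and if it fails, I'll build the assay on the buds.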